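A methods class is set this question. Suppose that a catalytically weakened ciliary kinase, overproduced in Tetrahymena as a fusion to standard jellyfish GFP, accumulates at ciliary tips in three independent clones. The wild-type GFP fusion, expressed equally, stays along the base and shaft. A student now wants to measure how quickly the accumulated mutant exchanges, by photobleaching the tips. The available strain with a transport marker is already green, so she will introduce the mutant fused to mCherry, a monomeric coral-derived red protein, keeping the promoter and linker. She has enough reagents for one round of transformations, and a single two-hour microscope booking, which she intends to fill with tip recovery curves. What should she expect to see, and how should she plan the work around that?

Before she can write down a recovery half-time, there must be a bright tip to bleach. So the red fusion has to be expressed, enter cilia and accumulate as the green one did. What do we have that guarantees that last step?

Three independent clones make an integration accident unlikely. The equally expressed wild type argues that neither overproduction nor GFP is sufficient, and keeping the promoter and linker removes two other variables. It is tempting to conclude that weakened catalysis alone traps the kinase at the tip. But every observation so far involves GFP, and the wild-type comparison cannot tell us whether accumulation needs the mutation and the tag together.

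There is a physical reason why it might. I know that standard jellyfish GFP dimerises weakly, whereas mCherry was engineered to be monomeric. An overproduced protein confined in a cilium could reach concentrations at which that weak pairing matters. Paired kinases could hold on to tip structures much more tightly than single ones, or pairing could change their residual activity. Swapping colours would then remove part of the cause. Slower maturation or poorer brightness could also weaken the red signal, but those would tend to dim it everywhere, without specifically abolishing tip enrichment.

I would therefore expect a real possibility, perhaps as likely as not, that the red mutant lies along the base and shaft with little at the tips. That is a risk inferred from the tags, and we have no result showing it. Even if red tips do form, their exchange rate need not match that of the green ones. Fortunately, measuring exchange does not itself require the transport marker.

She should make the mCherry transformants, but inspect several on an ordinary fluorescence microscope beforehand, or in the opening minutes of the booking if necessary. She should also bring the existing GFP mutant clones, induced as needed and ready to image. If the red tips are bright, she can divide the session between both fusions. If they are absent, she should bleach the green tips and report those kinetics as belonging to the GFP fusion.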